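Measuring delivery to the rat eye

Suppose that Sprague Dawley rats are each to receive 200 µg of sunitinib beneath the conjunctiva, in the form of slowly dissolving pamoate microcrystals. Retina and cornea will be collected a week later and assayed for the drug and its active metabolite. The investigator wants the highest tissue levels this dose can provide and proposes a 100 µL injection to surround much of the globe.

The dose should be given in 5 µL. Although wider contact with the sclera seems helpful, in albino rats a 100 µL injection leaves only about a twentieth as much in the retina at one week, and about a third as much in the cornea. A broad depot may lose more to conjunctival vessels, or a swollen bleb may leak through the puncture. Neither explanation is established, and the small volume helps in either case.

Particle loading determines whether the dose will fit. At 50% loading, 200 µg of drug requires 400 µg of solids, giving 80 mg/mL in 5 µL. A workable vehicle is saline containing 0.04% polysorbate 80 and 0.5% methylcellulose. Suspend the crystals immediately before use, since polysorbate can dissolve them or make their sizes uneven within a day.

The benefit concerns one-week concentrations, and the consequences for efficacy and tolerability remain open. For the measurement proposed here, deliver the entire dose in 5 µL through a 27-gauge needle.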